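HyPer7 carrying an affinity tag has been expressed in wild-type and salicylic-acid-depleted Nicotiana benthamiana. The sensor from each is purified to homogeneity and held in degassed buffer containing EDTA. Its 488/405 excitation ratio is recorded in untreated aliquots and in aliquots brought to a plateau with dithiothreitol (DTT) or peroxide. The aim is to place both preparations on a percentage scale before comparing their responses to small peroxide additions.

Each sensor molecule is either reduced or oxidised, and the fluorescence at each wavelength is the sum of the two populations. The ratio R therefore moves between a fully reduced value, Rmin, and a fully oxidised value, Rmax. Subtracting the lower limit and dividing by the span gives

I = 100 × (R − Rmin)/(Rmax − Rmin).

The derivation requires DTT to reduce the sensor. That can fail in living leaves with altered redox balance, where DTT probably stimulates the cells to produce peroxide. Here the protein has been purified, so no cells remain to respond, whichever plant it came from. The ordinary calibration applies.

Use each preparation's DTT plateau as Rmin and its peroxide plateau as Rmax, keeping pH and instrument settings constant. Calculate I for each aliquot.

Because oxidation also changes the ratio's denominator, a true oxidised fraction needs one correction. With b equal to oxidised brightness divided by reduced brightness at 405 nm, the fraction is (R − Rmin)/[(R − Rmin) + b(Rmax − R)].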